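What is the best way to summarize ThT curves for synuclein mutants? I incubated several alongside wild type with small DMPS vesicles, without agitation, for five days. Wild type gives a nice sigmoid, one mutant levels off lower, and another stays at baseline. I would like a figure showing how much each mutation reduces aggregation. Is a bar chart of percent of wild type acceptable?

Those bars would describe day five only, and the order could later reverse. With DMPS, a mutant can look inactive or finished for 200–300 h and then outshine wild type fiftyfold or more.

Rerun for a minimum of 400 h, with the instrument scheduled for 600 h. Protect the samples with foil, nonbinding wells and 0.01% sodium azide. Keep the wild-type plateau under 1% of the detection range, or a clipped late signal will resemble another plateau. Past 400 h, consider finishing only once every mutant has climbed and stayed level for about 100 h. A well still blank at 600 h is "not detected by 600 h."

Also collect circular dichroism at the outset, then spectra and electron micrographs from spare wells every 200 h. Structure can change without ThT moving.

For the figure, show individual traces on a log axis and tabulate every step's midpoint and height. Claims about amount need a soluble-protein measurement. The timing evidence is limited and depends on conditions, so check any late rise with another protein batch.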